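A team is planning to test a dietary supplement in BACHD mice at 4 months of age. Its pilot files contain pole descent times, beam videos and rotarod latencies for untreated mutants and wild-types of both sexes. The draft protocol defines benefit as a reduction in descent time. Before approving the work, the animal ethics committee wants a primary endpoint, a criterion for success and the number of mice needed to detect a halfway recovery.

The usual approach counts any shorter time as improvement, which could reward a supplement that makes mice slide more.

**1. What should count as success?**

Success means moving toward wild-type values. Despite rotarod deficits, BACHD mice can descend faster than controls between 2 and 12 months, as young N171-82Q mice can, so recovery may mean slowing down. Direction varies with model, age and task, and published results are inconsistent. The team should confirm it in the pilot files.

**2. Which endpoint should be primary?**

Beam slips or rotarod latency would be easier to interpret. Descent time should be secondary and read alongside slides and falls, since sedation could also slow a mouse.

**3. How many mice are needed?**

For 80% power at a two-sided alpha of 0.05, use about n = 16σ²/(fΔ)² per group. Here σ is the chosen endpoint's pilot standard deviation, Δ is its genotype gap, and f is the fraction rescued. Supposing Δ = 1.5σ and f = 0.5, n rounds up to 29. Calculate this for each sex, because pooling can inflate variance.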